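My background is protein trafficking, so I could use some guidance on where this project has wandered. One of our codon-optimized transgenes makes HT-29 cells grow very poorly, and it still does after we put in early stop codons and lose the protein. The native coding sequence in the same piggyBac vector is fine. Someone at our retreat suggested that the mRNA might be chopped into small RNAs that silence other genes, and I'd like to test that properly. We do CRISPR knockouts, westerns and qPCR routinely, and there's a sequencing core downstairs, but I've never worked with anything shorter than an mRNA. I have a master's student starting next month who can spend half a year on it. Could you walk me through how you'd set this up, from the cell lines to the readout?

I'd first ask whether the growth defect needs the RNAi machinery, and sequence small RNAs in parallel. Your stop codon result argues against the protein, but doesn't yet implicate silencing.

Spend the first two months making AGO2 and DICER1 knockouts in HT-29, with two guides each and a non-targeting control, verified by western. Use fresh pools if editing is efficient, since clones vary in growth and Dicer loss can slow it. Meanwhile, put the native, optimized and optimized-with-stops sequences into dox-inducible piggyBac, so you don't select for resistant cells while making lines. Do the same for a scrambled short hairpin RNA (shRNA) and two known to inhibit growth through their "seed", the targeting nucleotides 2 to 8. A transfected siRNA is no substitute, because it can stop working without Ago2 while expressed RNAs stay active, possibly through the related proteins Ago1, Ago3 and Ago4. That may not hold in every line, so use the hairpins to check HT-29.

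In month three, follow growth for five to seven days with and without dox, in three independent experiments. Compare each line with its uninduced self, and check by qPCR that transgene expression is similar, because low expression mimics rescue. Rescue in the knockouts supports the idea. Lack of rescue without Ago2 argues against it only if the hairpin lines are rescued. If they aren't, RNAi remains possible, so remove AGO1 and AGO3 too, retest the hairpins and blot for Ago4, or try another cell line. Some small RNAs bypass Dicer, so a negative result there isn't final either.

For sequencing, harvest triplicates of induced native and optimized cells at about 48 hours, before they look sick. Use TRIzol or a kit that retains small RNAs, as standard columns lose them. Ask the core for 10 to 20 million small RNA reads per sample, plus ordinary mRNA-seq. Look for discrete 18 to 25 nt peaks from the transgene, whereas degradation gives scattered reads of mixed lengths. Then confirm loading by pan-Ago immunoprecipitation, and use Sylamer to see whether downregulated mRNAs have 3' UTR matches to a candidate's seed.

Use the remaining time for the decisive test: a synthetic mimic at 1 to 10 nM should reproduce the defect, and restoring native codons at that site should remove it. If nothing points to RNAi, check interferon-stimulated genes and phospho-PKR, and map the toxic region with native/optimized chimeras. Those make a good cloning project while the knockouts grow.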